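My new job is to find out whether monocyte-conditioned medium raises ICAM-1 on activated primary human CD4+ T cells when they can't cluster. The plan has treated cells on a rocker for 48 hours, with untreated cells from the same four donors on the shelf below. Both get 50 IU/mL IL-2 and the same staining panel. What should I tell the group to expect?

The treated cells and their reference will be handled differently. Whenever handling moves the baseline, the measured response is the sum of two effects, and if they point in opposite directions they can cancel.

Here the conditioned medium may push ICAM-1 up while the rocker pulls it down. I could see a weak rise, nothing, or even a fall, and wrongly conclude that the response requires clustering.

The downward pull is a real possibility: already activated CD4+ cells can carry less ICAM-1 and CD25 under gentle agitation, even with IL-2 in the medium. Perhaps they need close neighbours to stay fully activated. Not every lab's results agree, so I need to see what our rocker does.

I'll tell the group to expect a lower rocked baseline, from which the cells can still respond. Each donor needs four conditions in identical plates: untreated and treated, both static and rocked. I'll record the intensity of both markers at the split and at 48 hours, along with clustering and viability. The two untreated conditions will show whether the baseline dropped. Then I'll calculate log2(treated / untreated) separately for rocker and shelf, and compare those responses within donors.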